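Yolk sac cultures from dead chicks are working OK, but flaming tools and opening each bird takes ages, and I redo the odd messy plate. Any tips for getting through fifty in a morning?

The biggest saving is to stop flaming between birds and work in batches of ten. At about three minutes a chick, fifty will take two and a half hours.

1. The day before, label the plates and autoclave enough scissors and forceps to rotate, or get sterile disposable blades. Dry the agar surfaces before starting, since wet plates cause many messy results.
2. Lay ten chicks on their backs, wet the down with 70% alcohol and let it evaporate, well away from any flame.
3. Peel back the abdominal skin on all ten with one set of dirty tools, leaving the body wall intact.
4. Open each wall with a sterile blade just before sampling, staying clear of the navel and gut. Nick the sac with an unused sterile edge and swab inside without touching the rim.
5. Dab the swab on a small patch of each plate and streak out with a disposable loop. Infected yolk is heavily loaded, so too much inoculum is the usual reason for confluent growth.

A second person plating and recording speeds things up considerably. Keep waiting chicks chilled, leave ruptured or decomposed ones until last, and refrigerate the swabs in transport medium so that a repeat only means restreaking. If Proteus swarming is the trouble, pick colonies from a parallel MacConkey plate.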